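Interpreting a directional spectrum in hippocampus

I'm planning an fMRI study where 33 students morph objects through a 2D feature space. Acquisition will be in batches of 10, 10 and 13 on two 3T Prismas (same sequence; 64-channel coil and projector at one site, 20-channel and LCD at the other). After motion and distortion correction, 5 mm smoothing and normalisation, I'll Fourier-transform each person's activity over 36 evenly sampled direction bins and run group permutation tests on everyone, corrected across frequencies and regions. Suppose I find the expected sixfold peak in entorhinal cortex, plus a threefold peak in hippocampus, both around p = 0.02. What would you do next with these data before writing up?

Your signal begins as a response to a displayed morph, then passes through a head coil, and both differ between sites. The coils can give different noise levels in the medial temporal lobe, and the displays may differ in contrast or visual angle. However, each spectrum is calculated within a person. A site offset lands at zero frequency and a gain difference scales all frequencies, so neither creates a threefold peak. Shuffling direction labels within participants also preserves each person's noise level. To manufacture the peak, equipment would have to interact with direction every 120°, which seems unlikely. More plausibly, one batch could contribute most of the evidence, which the pooled p value wouldn't reveal.

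Next, smoothing and normalisation mix some entorhinal signal into the neighbouring anterior hippocampus. At 5 mm, that can blur the anatomical boundary, but the mixing is linear and cannot turn six cycles into three. Binning cannot do so either, since 36 bins comfortably resolve both. A nonsinusoidal threefold response could carry a sixfold harmonic, but if that leaked into entorhinal cortex, its threefold fundamental should come too.

Finally, group averaging leaves behind the information about who supplied each peak. That is cheap to recover, and with results around p = 0.02, a few strong participants could matter.

I would therefore plot each person's threefold hippocampal and sixfold entorhinal effects, relative to their own permutation null, by batch and site. Estimate the site difference with an interval, and repeat the analysis leaving out each batch. Look for similar effect sizes, since groups of 10 to 13 needn't be significant separately. I'd expect the pooled reading to stand, and if the effects agree, write up both peaks with that sensitivity check. If one site carries an effect, report that limit explicitly.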